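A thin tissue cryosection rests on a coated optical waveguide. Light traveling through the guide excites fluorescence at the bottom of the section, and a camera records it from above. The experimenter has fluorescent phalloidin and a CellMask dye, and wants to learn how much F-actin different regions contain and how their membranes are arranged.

Excitation peaks at the chip and reaches about 150 nm, so recorded signal equals tissue fluorescence plus strongly excited surface fluorescence. Measuring tissue therefore requires minimizing the surface term.

For actin, that term includes bright deposits arising when CellMask accompanies phalloidin, whether conjugated to Atto647N or Atto565. Hence, stain adjacent sections on separate chips, one dye each.

For membranes, it includes chip-bound dye. Hence, bleach through the waveguide until background plateaus before recording.

Evidence for the deposits is qualitative, so check phalloidin alone against the pair using identical settings.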